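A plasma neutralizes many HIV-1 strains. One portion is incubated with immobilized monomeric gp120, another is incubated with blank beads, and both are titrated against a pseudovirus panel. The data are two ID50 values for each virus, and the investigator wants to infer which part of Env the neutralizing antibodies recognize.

Each treated titer comes from antibodies that the beads left behind. Capture requires binding recombinant monomer, whereas neutralization requires binding viral trimer, whose shape and glycans may differ. An unchanged titer therefore cannot exclude the N332 glycan supersite. Up to roughly half of broad N332-dependent plasmas resist depletion.

It follows that dependence must be measured on the virus, regardless of adsorption. For single and double supersite glycan knockouts, calculate parental ID50 divided by mutant ID50. Losses in more than three backgrounds support N332. Since resistance to depletion varies among laboratories, compare both measurements for each plasma.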